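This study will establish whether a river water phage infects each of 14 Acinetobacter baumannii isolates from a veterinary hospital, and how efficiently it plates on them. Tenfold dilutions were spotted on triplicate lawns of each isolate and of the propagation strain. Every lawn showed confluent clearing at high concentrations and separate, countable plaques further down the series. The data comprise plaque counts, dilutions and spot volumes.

A hasty host range table can mislabel strains as resistant when their lawns stay blank or clear without plaques, since the phage may still multiply on them in broth. Such pairs need low-dose liquid passage and titration on a host that shows plaques. Here, every isolate gave discrete plaques, which already demonstrate replication, so no passaging is needed. We will score all 14 as hosts, calculate titre as plaques divided by the product of volume in ml and dilution, and report efficiency of plating as each titre divided by that on the propagation strain.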